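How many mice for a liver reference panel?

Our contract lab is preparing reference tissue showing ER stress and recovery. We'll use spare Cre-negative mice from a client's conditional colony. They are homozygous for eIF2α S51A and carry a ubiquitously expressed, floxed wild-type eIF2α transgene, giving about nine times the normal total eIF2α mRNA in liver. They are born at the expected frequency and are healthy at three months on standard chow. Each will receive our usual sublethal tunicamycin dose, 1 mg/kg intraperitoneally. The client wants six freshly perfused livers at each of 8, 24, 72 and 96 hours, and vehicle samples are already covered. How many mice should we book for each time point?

Six livers at four times makes 24, provided every mouse reaches its time point. Fresh perfusion means I can't use an animal found dead, so the number depends on whether our usual dose is also sublethal in these mice.

It is tempting to treat Cre-negative animals as normal, since the rescuing transgene is intact. But compared with an ordinary mouse, they have no phosphorylatable eIF2α from the native locus and a large excess of message from an artificial one. Normal birth ratios and health at three months show that the rescue suffices at rest. They say little about tunicamycin, when survival depends on phosphorylating this very protein to slow translation and then restoring it on schedule.

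Could the remaining mutant protein be the trouble? If protein follows message, it is only about a ninth of the total, and phosphorylating a modest fraction of eIF2 normally suffices to inhibit eIF2B, so that worries me less. The excess is harder to dismiss. Ninefold mRNA need not mean ninefold protein, but surplus subunit could compete for the kinase or alter the balance with the phosphatase. Translational control could then be blunted or mistimed, and vehicle animals would look perfectly well throughout.

I would expect any resulting deaths mostly at 72 and 96 hours. I could book extras there, but I have no mortality rate to calculate from, and I would be selecting the hardiest survivors. Even with no deaths, the livers might show lingering stress under a label saying recovery. More mice cannot fix that in a reference panel.

I'll book six per time point, 24 in total, but use true wild-type mice of the same background instead of these spares, confirming with the client that the vehicle samples match. Abnormal recovery or late death in the transgenic line is an unproven risk, but plausible enough that I wouldn't build reference tissue on it.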